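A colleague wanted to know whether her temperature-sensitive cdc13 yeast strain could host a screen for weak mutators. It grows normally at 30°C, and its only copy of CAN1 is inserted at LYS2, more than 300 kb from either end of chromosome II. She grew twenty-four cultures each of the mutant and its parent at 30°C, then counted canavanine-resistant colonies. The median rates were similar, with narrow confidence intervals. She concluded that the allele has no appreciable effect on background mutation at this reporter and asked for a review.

Her approach is sound. A partial capping defect becomes a concern when the reporter lies within roughly 90 kb of a telomere. There, a minority of cells can expose it as hypermutable single-stranded DNA, raising the rate even though the culture grows normally. Her reporter is more than 300 kb inward, well beyond the expected reach, so an ordinary fluctuation test answers her question. She has no need to move the reporter or test for single-strand exposure.

She can keep the same procedure for the screen.

1. Maintain both strains at 23°C and streak them for single colonies.
2. Start at least twelve cultures per strain from separate colonies, using inocula small enough to make carrying over a resistant cell unlikely. Her larger number is sensible because effects of twofold or less need more cultures.
3. Grow all cultures to saturation at 30°C in the same medium and volume.
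4. Plate a measured volume on canavanine medium lacking arginine, and plate a dilution on nonselective medium for viable counts. Incubate both at 23°C.
5. For each culture, calculate the final cell number N and the mutant frequency f, which is resistant cells divided by viable cells.
6. Solve μ = f/ln(Nμ) for the mutation rate μ. Start by putting f in place of μ on the right, then feed each answer back in until it settles.
7. Compare the median rates with their 95% confidence intervals. Medians keep a culture with an early mutation from dominating the comparison.

Her conclusion is properly limited to this reporter under these conditions. She should report the intervals so that readers can judge how small a difference might have escaped detection, and then go ahead with the screen.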